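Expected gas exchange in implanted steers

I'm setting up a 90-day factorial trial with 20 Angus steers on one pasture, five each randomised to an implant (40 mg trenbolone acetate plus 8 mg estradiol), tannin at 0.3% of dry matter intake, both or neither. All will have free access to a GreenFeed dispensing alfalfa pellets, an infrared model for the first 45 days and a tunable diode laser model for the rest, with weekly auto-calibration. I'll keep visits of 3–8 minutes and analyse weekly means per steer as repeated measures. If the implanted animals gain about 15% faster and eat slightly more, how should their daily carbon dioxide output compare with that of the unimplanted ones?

Let's follow the carbon. Carbon dioxide output tracks digested feed, less what is retained in tissue or lost as methane and urine. If we assume roughly 350 kg steers gaining 0.8 kg a day, 15% faster gain adds about 11 kg by day 90. Averaged over the trial, that is only about 1% more metabolic weight. Slightly higher intake and extra protein deposition add some carbon dioxide, but the implant also directs more nutrients into lean tissue. We therefore get a much smaller rise than 15%.

Now we have the change of unit at day 45. The two could differ in airflow calibration, breath capture or sensor response, putting a step in the record. But implanted and unimplanted steers use the same unit in the same weeks. If the second read 10% high, both groups would rise by 10% and their ratio would stay put. To bias the comparison, the unit would have to treat the groups differently, or their usable records would have to fall in very different periods, and we have no particular reason to expect either. Fitting week absorbs the shared step. We just can't interpret a change between halves as biological without a carbon dioxide recovery check on both units.

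The other issue is the size of the signal. We have ten steers per side for the implant main effect, if all use the feeder. With a rough between-animal variation of 6–8%, the standard error of the difference is around 3%, about as large as the effect itself.

So we should expect implanted steers to emit slightly more carbon dioxide per day, roughly 2–4%, or a few hundred grams at most, and less per kilogram of gain. The daily difference may well be statistically indistinguishable from zero, and the unit change should neither create nor reverse it.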